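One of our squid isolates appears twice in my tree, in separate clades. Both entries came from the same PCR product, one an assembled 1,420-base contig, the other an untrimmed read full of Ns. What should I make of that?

It's almost certainly an artefact of the untrimmed read, so keep the contig and drop the read. Both came from one PCR product, and the isolate should appear only once anyway.

The Ns themselves are mostly treated as missing data, but the bases called around them are often wrong. Those errors look like real substitutions and disrupt the alignment, and a single read has less good sequence to outweigh them. The usual result is a long branch in the wrong place, often with weak support.

To confirm, open the chromatogram and trim to the stretch with clean, single peaks. That usually means losing the first 20 to 50 bases and everything beyond about 700 to 900. Align what's left directly against the contig, trying both orientations. If it matches essentially perfectly, the matter is settled. If it matches only as the reverse complement, it went into the tree backwards, which alone would explain the separation. MAFFT's direction adjustment option prevents that.

If the trace has double peaks throughout, the read either failed or came from mixed template. Look at the traces behind the contig. If they're clean, blame that one sequencing reaction, but if they're mixed too, restreak from a single colony and sequence again. A trace that starts clean and abruptly turns double often reflects 16S copies differing by a small insertion or deletion, which is common in Vibrio and doesn't mean contamination.

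Should the trimmed read be clean yet clearly different from the contig, BLAST both and check the file names and plate map for a swap. Resequencing the isolate in both directions will tell you which is right.

Then realign without the read and rebuild the tree, rather than just pruning the tip, since a bad sequence can distort its neighbours. While you're there, count the Ns and check the lengths of the other entries, because if one raw read slipped in, others may have too.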